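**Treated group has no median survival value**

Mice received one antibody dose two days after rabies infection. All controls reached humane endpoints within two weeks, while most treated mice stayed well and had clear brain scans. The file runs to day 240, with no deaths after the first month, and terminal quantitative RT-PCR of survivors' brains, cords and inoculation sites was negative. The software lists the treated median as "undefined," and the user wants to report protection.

**Cause:** The treated curve never fell to 50%, so there is no median to estimate. The software is working properly.

**Check:** A high survival figure is misleading when observation ends soon after the controls die. A single dose can hold virus back temporarily, with rebound two to three weeks later and deaths more than two months after infection. These records cover about eight months, well past that period, and the tissue tests agree with the animals' health. The ordinary reading of durable protection stands.

**Action:** Censor survivors at day 240 and count humane euthanasia for disease as an event. Plot Kaplan–Meier curves and compare the groups with a log-rank test. Give the treated median as "not reached," and report day-240 survival with its 95% confidence interval and the group sizes. State the PCR detection limit as well. No longer experiment is needed.

**Scope:** The conclusion applies to this virus, antibody, dose and treatment day. Outcomes are mixed across laboratories, so test any other regimen before extending the claim.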